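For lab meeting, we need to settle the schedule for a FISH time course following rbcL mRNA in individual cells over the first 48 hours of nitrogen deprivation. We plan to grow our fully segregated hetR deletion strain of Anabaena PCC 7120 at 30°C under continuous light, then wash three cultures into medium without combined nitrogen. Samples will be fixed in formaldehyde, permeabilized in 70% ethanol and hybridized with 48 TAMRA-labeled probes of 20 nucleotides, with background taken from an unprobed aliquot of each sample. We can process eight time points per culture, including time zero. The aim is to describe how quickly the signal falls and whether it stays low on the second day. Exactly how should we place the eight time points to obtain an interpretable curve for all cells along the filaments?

My first instinct is to crowd the samples early, because bacterial messages generally turn over in minutes and the signal could fall soon after transcription slows. Before settling on that, I need to consider what could make the curve more complicated.

In wild-type filaments, heterocysts would shut off rbcL while vegetative cells recovered as nitrogen fixation began, so I would need dense sampling around differentiation. A fully segregated hetR deletion makes no heterocysts, however, and should not fix nitrogen in ordinary aerobic culture. I therefore expect neither two cell types nor a rescue on the second day. Continuous light also removes any light-dark transitions to schedule around.

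Could the signal fall for optical reasons? Phycobiliproteins fluoresce in the TAMRA channel and are degraded during starvation, which could mimic transcript loss. But each sample has its own unprobed aliquot, so the background estimate follows that decline. Starvation might also alter probe entry, although the heterocyst envelope, the obvious barrier, is absent, and moving time points would not address it anyway.

Could the fall reverse without fixation? Breaking down cyanophycin and phycobilisomes releases nitrogen, which might delay the decline or support a temporary rebound. Those reserves are finite, so I would expect any such shoulder within the first day. That argues for keeping samples at intermediate times instead of spending them all in the first few hours.

Since I don't know whether the main fall takes one hour or ten, roughly doubling the intervals covers both. To say that the signal stays low, I then want the beginning, middle and end of the second day, leaving four points between zero and 24 hours.

I would fix all three cultures at 0, 1, 3, 6, 12, 24, 36 and 48 hours, taking zero immediately before washing and timing the rest from resuspension. I expect a broadly shared decline along the filaments, mostly complete by 12 to 24 hours, with no sustained recovery. I am fairly confident about the low second day and less sure of the early rate, and I would otherwise run the plan as written.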